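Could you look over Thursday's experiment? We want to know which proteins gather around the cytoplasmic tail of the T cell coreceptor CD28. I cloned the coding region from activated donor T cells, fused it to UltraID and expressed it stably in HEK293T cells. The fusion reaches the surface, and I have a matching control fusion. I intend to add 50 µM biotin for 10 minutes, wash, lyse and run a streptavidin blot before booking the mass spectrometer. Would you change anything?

How much biotin and time UltraID needs depends on the cells in which it is working. Expanded primary human T cells can require up to 500 µM and hours of incubation. Your donor cells supplied only the gene, however, and labeling happens in HEK293T, where the brief pulse normally works. Go ahead with 50 µM for 10 minutes in your usual medium. Run both fusions with and without added biotin, and look for a biotin-dependent pattern particular to CD28. An overnight incubation would only blur the timing and risk more background.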